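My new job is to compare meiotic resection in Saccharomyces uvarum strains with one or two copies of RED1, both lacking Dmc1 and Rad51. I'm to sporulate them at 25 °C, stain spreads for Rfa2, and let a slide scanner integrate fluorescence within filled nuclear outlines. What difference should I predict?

So I'll have one bulk number, labelled as one substance. If anything else contributes, I'll overestimate that substance, however good the instrument. It reminds me of the calf thymus histone fraction customarily called H3. Other histones purify with it and can make up most of the powder, so the balance reports far more H3 than is there.

What else could be inside my outlines? In S. cerevisiae, RPA forms large clumps in DAPI-poor regions, more often when Red1 is scarce, and even in rad50S cells that cannot resect. Filled outlines would capture them. I suspect that the single-copy strain will read too high, and that I'd mistake the excess for resection, but in this species that needs checking.

I won't trust whole-nucleus Rfa2 as resected DNA. I'll make rad50S controls at both dosages, giving breaks without resection, and look for clumps there. In at least 100 nuclei per strain, I'll score clumps separately from chromosomal foci and tracks and calculate their share of the intensity. Any claim about tract length will wait for a hotspot Southern blot.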